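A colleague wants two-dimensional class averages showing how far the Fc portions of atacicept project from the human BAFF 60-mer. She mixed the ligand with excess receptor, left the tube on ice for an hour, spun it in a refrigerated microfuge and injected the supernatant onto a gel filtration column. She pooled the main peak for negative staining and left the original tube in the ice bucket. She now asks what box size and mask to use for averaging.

Before choosing a mask, she should run that pool on SDS-PAGE, because it may contain only atacicept. The complex can precipitate almost completely on ice, so her particles are probably still in the original tube. Although that pellet looks permanently crosslinked, it redissolves at room temperature into intact, coated 60-mers.

She should resuspend it in room-temperature 20 mM HEPES pH 8.2, 130 mM NaCl, and check that a small portion clouds on ice and clears again when warmed. She can then clarify the rest without cooling and run it over a 24 ml Superdex 200 Increase at 0.6 ml/min. The column, buffer and collected fractions must all stay at room temperature. The early peak, once shown to contain both proteins, should be diluted to about 20 µg/ml and stained with 2% uranyl formate.

Imaging evidence for this preparation is limited, and aggregates also elute early, so she needs a BAFF-only grid for comparison. Bare particles span about 220 Å and coated ones about 340 Å. Her box and mask should comfortably enclose the coated particles she actually sees.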